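Practical experience in E. coli is that a suppressor tRNA can lose its function completely when it is joined directly to an operator downstream of the transcription start. The usual design assumes that RNase P will trim the extra 5′ RNA, as it trims natural leaders, and that enough mature tRNA will result. That expectation can mislead, because a working promoter and a correct tRNA gene do not guarantee an active suppressor.

**What should I build?**

Keep the operators where repression requires them. Between the transcribed operator and the tRNA, insert a self-cleaving hammerhead ribozyme designed to cut immediately before the tRNA's first nucleotide. Following standard hammerhead design, make its 5′ arm complementary to the tRNA's first bases.

In practice, this restores activity. The suppressor gives inducible stop-codon readthrough, although uninduced readthrough stays substantial in a host without release factor 1. The recommendation rests on successful use, rather than on a matched comparison with other fixes.

**Why does the direct fusion fail?**

One possible cause is that the extension stays on the tRNA and disables it. Another is that RNase P can process the fusion, but too little RNA accumulates, and the ribozyme helps as a folded spacer. The ribozyme is a sensible choice either way.

**How do I check a direct fusion that I want to keep?**

In a suppressor-free host with normal release factors, use constitutive GFP with one matching stop at a tolerant site. Measure fluorescence per optical density, induced and uninduced, for the fusion, ribozyme version, constitutive suppressor and no suppressor.

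Keep the fusion if it gives ample induced signal above the no-suppressor background, with acceptable leak. If it is weak and the ribozyme version works, use the ribozyme. If only the constitutive suppressor works, recheck the promoter and ribozyme. If nothing works, troubleshoot the assay. This detects failure without identifying its cause.

**How widely does this apply?**

The failure and rescue concern the leucine amber suppressor supP under the lactate-responsive LldR promoter. Other operator–tRNA fusions may work, but check each before relying on it. A natural leader placed after the operator also needs checking, because it is not an established substitute for the ribozyme.

**When is the usual design right?**

A tRNA with its natural leader normally needs no ribozyme when all operators lie upstream of the transcription start. Neither does a direct fusion that already gives strong, well-repressed readthrough. When an operator must be transcribed ahead of the tRNA and you have no such evidence, include the ribozyme.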